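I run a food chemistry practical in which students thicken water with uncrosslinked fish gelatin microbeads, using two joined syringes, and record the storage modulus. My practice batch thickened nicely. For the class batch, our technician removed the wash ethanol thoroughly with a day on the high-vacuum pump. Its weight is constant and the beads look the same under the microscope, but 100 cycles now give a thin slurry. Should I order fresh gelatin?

Your powder may only need time in water. Strong vacuum can leave gelatin beads slow to wet, which neither a balance nor their appearance will show. Shear joins them once their surfaces have hydrated, so the early strokes probably achieve little.

Pipette 20 µL of water onto a small heap. Absorption in about a second is what you want, while several seconds suggests trouble. Next, run three portions straight away and three after a 60-minute soak, each with 400 mg of beads, 1.6 mL of water and 100 cycles. Keep the temperature fixed and purge the air, because bubbles can raise the modulus greatly. If soaking brings the thickness back, load and wet the class samples an hour before the session.

For next term, let the washed beads dry in a shallow layer in moving air at normal pressure, 25 °C and about 25% relative humidity for 24 hours. Cap them at stable weight and skip the pump.

These conditions come from pig gelatin. Fish gelatin often melts at lower temperatures, so try a small portion first.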